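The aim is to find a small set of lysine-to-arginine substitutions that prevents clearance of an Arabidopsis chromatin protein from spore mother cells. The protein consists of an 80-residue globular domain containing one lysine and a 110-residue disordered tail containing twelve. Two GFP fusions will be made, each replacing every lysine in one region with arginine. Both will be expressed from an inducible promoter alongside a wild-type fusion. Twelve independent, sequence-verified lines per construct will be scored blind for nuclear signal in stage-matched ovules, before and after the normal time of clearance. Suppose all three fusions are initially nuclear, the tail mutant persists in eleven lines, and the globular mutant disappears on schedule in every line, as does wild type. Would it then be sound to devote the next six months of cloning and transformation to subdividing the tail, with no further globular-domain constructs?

Persistence in eleven of twelve independent lines is difficult to attribute to insertion site or an occasional overexpressing plant, especially when all twenty-four lines carrying the other constructs clear on time. Blind scoring of stage-matched ovules makes it unlikely that the tail mutant was simply examined earlier. One exceptional line is unremarkable among independent transformants.

The signal itself deserves some thought, because the tail is rich in basic residues that could govern nuclear entry. A mutant stranded in the cytoplasm might never meet the clearance machinery. All three fusions begin in the nucleus, however, and arginine preserves the positive charge. Cleavage could leave fluorescent GFP after the protein had gone, but free GFP would spread through the cytoplasm as well, and it offers a poor explanation for a retained nuclear signal specific to one construct.

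Could the globular lysine still matter? It might be modified in the normal protein, with tail lysines substituting when it is absent, so normal clearance of the globular mutant does not prove it irrelevant. The more useful observation is that the persistent tail mutant still carries this lysine. It cannot support normal clearance without the tail lysines, and replacing it is unnecessary for the desired result. A sufficient set of substitutions already lies entirely within the tail.

Those substitutions might remove ubiquitin attachment sites, prevent acetylation or tighten binding to chromatin. The alternatives would matter for a claim about mechanism, but each would satisfy the stated aim of preventing clearance. The real uncertainty is how far the set can be reduced, since neighbouring lysines in a disordered region often substitute for one another and many of the twelve may have to be replaced. Subdivision is the direct way to find that out, and further constructs altering the globular domain's only lysine would contribute little to it.

The evidence strongly supports the choice of region, although it cannot guarantee a very small set. Devoting the six months to the tail, with no further globular-domain constructs, is sound.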